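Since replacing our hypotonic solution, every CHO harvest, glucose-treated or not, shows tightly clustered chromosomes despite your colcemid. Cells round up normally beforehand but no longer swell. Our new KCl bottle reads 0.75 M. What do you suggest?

Your KCl is almost certainly ten times too strong if you are using it undiluted. The hypotonic step needs 0.075 M, and 0.75 M is strongly hypertonic, so cells shrink and the chromosomes stay clustered. Normal rounding suggests the colcemid is working.

1. Dilute 10 mL of the stock with 90 mL of distilled water, not PBS or medium. Alternatively, dissolve 0.56 g of KCl in water to 100 mL.
2. Harvest a spare culture with your usual colcemid treatment. Loosen the pellet, gently add 5 to 10 mL of prewarmed 0.075 M KCl and leave it for 10 to 15 minutes at 37°C.
3. Check a drop under phase contrast. The cells should be visibly swollen before you fix them.
4. Mix in about 0.5 mL of fresh 3:1 methanol and acetic acid, spin at about 200 g for five minutes, then fix three times and drop a test slide.

If the bottle was already being diluted tenfold, make fresh solution from solid KCl to rule out a dilution or labelling error. If cells swell but spreads remain tight, add five minutes of hypotonic treatment and dry the slides at around 50% humidity.

Repeat the affected harvests, since fixed cells won't swell afterwards, and label the bottle as a 10× stock so that nobody else gets caught.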